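A fitted model pays for each false constraint by distorting its free parameters. When animal tracks are divided into behavioural states, for example, imposing Gaussian noise makes a single outlier look like decisive evidence of a new state. The fit responds with spurious transitions, and sustained behaviours appear brief.

Perfusion MRI supplies a case of outright omission. Voxels are commonly split into grey and white matter, with cerebrospinal fluid assumed silent. The fluid does carry signal, most of which is awarded to grey matter, exaggerating its blood supply. Neither analysis tests the premise responsible.

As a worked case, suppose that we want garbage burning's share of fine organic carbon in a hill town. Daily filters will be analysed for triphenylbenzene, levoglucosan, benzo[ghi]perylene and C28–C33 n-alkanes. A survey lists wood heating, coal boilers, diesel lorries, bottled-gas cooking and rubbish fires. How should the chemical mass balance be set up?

Bottled gas, faint and without a unique tracer, invites the treatment given to the fluid. Garbage would then gain, as grey matter does, and as in tracking, the distortion would pass for a finding. The probable route is a shared marker. If gas has twenty times as much benzo[ghi]perylene per unit carbon as its replacement, each unit omitted takes about twenty to replace.

Triphenylbenzene is only one weighted constraint against this pull. Omitting gas worth 1–2% of the carbon can raise garbage 1.3–1.7 times and lower the unapportioned fraction with little effect on diagnostics, although these sizes are not well established. We therefore fit all five sources, inspect the modified pseudo-inverse normalized matrix to learn which markers drive garbage, and rerun without gas. We report the five-source estimate, with the shift as its sensitivity.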